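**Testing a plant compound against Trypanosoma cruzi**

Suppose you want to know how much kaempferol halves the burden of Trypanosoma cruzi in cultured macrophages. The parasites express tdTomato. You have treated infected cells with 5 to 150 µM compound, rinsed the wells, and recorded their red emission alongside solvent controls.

Take this IC50 from stained cells. Kaempferol is a flavonol aglycone, and at tens of micromolar such compounds can give macrophages a red background that mimics surviving parasites, even after washing and blank subtraction.

Giemsa-stain parallel cultures and count amastigotes in 200–500 macrophages each. Multiply the percentage infected by the mean amastigotes per infected cell, then fit 100 × (1 − treated index/vehicle index) against dose.

The evidence is limited and comes from Leishmania, so check your system. Use fluorescence only at doses where treated, washed, uninfected macrophages read like vehicle controls.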